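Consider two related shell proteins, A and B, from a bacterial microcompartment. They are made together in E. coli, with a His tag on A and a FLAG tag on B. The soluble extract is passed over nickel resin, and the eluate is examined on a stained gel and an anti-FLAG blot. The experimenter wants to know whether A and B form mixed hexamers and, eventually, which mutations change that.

To reach the blot, B must join A in a complex that stays soluble and keeps both tags. As a rough accounting, therefore:

FLAG signal ∝ bait recovered × detectable partner per bait.

Only the second factor concerns mixing, and tag position can alter both. In Synechocystis, C-terminally tagged CcmK4 appears to be proteolysed, and its recovery falls in the presence of CcmK3. Tagging both at the same end also weakens the partner band, although the size and mechanism of that penalty are not established. The customary pair of C-terminal tags can thus make compatible proteins look incompatible. For those two, use N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3. For an untested pair, the procedure follows from the accounting.

1. Because a tag can harm a subunit directly, express each alone with a short tag at either end, and check for extra bands and insolubility. Keep insoluble versions, since a partner may rescue them.
2. Because single proteins cannot reveal how two tagged subunits behave together, co-express all four combinations of positions in parallel. This step matters most. Start with a separate T7 promoter and terminator for each gene, growth at 37°C, and 0.2 mM IPTG for three to four hours.
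3. Because band intensity has no natural scale, co-express His-tagged A with FLAG-tagged A to show efficient mixing.
4. Because the signal vanishes when the first factor is zero, inspect bait recovery before interpreting a blank lane. An aggregation-prone partner can remove the bait from solution.
5. Because mutant comparisons need room for the signal to fall, choose as parent the arrangement with intact, abundant bait and the strongest partner band.

Finally, the blot shows only co-purification. To establish that A and B share a hexamer, isolate that species by native mass spectrometry and dissociate it into monomers. Incorporation into native shells remains a separate question.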